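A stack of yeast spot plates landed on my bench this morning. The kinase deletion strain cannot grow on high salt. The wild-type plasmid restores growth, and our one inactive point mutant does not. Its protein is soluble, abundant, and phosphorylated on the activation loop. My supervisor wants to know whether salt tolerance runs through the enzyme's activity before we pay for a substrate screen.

Empty spots arise whenever a needed function disappears, whether that is catalysis or shape-dependent binding. Our mutant could lack both. Among primed, inactive PKCα variants, D463H acts much like wild type, whereas D463N, with over 1,000-fold weakened ATP binding, does not. Labs disagree, so I need to test whether this carries over.

I'll make two more inactive substitutions, measure every variant's ATP Kd, and respot at equal protein levels beside wild type and vector. I'll trust the most normally regulated mutant most. If any restores growth, tolerance can occur without catalysis.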